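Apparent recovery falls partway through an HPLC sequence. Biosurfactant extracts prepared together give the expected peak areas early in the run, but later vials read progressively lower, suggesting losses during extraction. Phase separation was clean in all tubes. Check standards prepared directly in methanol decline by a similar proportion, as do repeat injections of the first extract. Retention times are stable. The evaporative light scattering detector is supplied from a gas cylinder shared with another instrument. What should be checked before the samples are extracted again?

Check the detector's gas supply first. Standards that were never extracted decline too, so extraction isn't the cause. A depleted cylinder or demand from the other instrument could be changing nebulisation without affecting retention.

Watch cylinder pressure and detector inlet pressure or flow with the other instrument on and off, and check for leaks. Restore the specified pressure, ideally from a dedicated cylinder, then inject a fresh standard five or six times.

If the response still falls, check drift tube temperature and drainage, and clean the nebuliser and tube, since salts accumulate. If only fresh vials read correctly, suspect precipitation or adsorption in the autosampler. Failing that, check injection volume.

Keep the extracts capped and cold, then reinject them with a new calibration and bracketing standards. ELSD response is nonlinear, so avoid simply rescaling the old areas.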